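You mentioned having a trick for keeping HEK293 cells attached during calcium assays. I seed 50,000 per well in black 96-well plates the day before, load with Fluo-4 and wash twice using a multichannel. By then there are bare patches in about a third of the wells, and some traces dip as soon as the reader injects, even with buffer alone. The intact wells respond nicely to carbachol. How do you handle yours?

Coat the plates with poly-D-lysine and slow the injection. HEK293 cells grip weakly, so your washes are probably stripping them and the injector jet is dislodging more. The carbachol responses suggest that loading is fine.

- Coat with 50 µL per well at 50 to 100 µg/mL for an hour, rinse three times with sterile water and dry. Precoated plates also work.
- Aim for 80 to 90% confluence. If yours are crowded, seed 30,000 to 40,000, since overgrown layers peel off in sheets.
- Wash once with warm HBSS containing calcium, magnesium and 20 mM HEPES. Pipette slowly against the wall, leave about 30 µL behind, and rest the plate for 15 to 20 minutes before reading.
- Inject 25 µL of 5x agonist into 100 µL, starting near the lowest speed. Raise the dispense height if it is adjustable.

On your next plate, compare coated and uncoated wells at two or three injection speeds, checking under the microscope after washing and after injection. A new hole beneath the injector implicates the jet, while a small dip over intact cells usually reflects the volume change and can be corrected using buffer controls. Choose the slowest speed that still gives a sharp carbachol peak.

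If cells still lift, switch to a no-wash calcium kit with a background quencher.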